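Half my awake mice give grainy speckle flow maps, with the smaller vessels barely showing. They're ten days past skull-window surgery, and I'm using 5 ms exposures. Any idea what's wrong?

My best bet is movement, since even slight motion in awake mice blurs the speckle and hides small vessels. Your 5 ms exposure is a standard choice.

1. Check motion first by rebuilding a bad map from only the still periods. If it sharpens, tighten the clamp, check the head plate, habituate longer and reject frames with movement. Calculate contrast in 7 by 7 pixel windows, then average at least 30 contrast images, never the raw frames.
2. Inspect the windows under green or white light. Clouding or tissue regrowth is plausible by day ten and adds static scattering, which leaves grain that averaging won't remove. If a drop of saline helps, the surface needs polishing or recoating. Haze underneath may need another week to settle, or a new window. On intact skull, haze after urea/detergent clearing tends to worsen, and self-curing glues can leave permanent blind patches. If either fits, try NOA61 optical adhesive alone under a coverslip next time, removing bubbles before UV curing. Results vary between labs, so check it in a few mice first.
3. Compare acquisition between good and bad mice. Refocus on the vessels, tilt away any glare, and match brightness without saturating. Keep the aperture fixed so that each speckle spans about two pixels.

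If you're still unsure, image one bad mouse briefly under light anesthesia. A clean map points to motion, while persistent grain points to the window or optics. For slow flow in the smallest vessels, try 10 to 20 ms exposures once the head is stable.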